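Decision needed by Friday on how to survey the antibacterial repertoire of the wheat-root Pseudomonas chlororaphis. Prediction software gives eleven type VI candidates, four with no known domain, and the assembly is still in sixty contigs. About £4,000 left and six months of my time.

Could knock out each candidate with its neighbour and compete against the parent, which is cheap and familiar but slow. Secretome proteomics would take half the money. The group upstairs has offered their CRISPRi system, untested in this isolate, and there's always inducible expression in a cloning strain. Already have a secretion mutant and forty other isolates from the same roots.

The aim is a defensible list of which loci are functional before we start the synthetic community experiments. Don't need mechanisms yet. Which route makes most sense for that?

I'd make the knockouts, since they can confirm that loci work in the native strain.

1. Close the genome with long reads first (a few hundred pounds), because contig breaks often hide effectors.
2. Meanwhile, compete the parent and secretion mutant against your forty isolates to find active conditions and susceptible community members.
3. Delete the candidate and immunity pairs in parallel, allowing three months and roughly £1,500. Test each as prey against the parent and secretion mutant, then confirm hits by restoring immunity.

Report negatives as unresolved, since a strain can sometimes resist its own toxin without immunity, and test those by inducible E. coli expression, both cytoplasmic and periplasmic. If time allows, test delivery of the toxic ones into E. coli or a susceptible isolate. Use a secreting attacker with its other effectors inactivated so they don't mask the result, with and without the candidate.

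Proteomics is worthwhile only if killing remains unexplained. I'd skip CRISPRi, which needs validating and can silence downstream genes.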